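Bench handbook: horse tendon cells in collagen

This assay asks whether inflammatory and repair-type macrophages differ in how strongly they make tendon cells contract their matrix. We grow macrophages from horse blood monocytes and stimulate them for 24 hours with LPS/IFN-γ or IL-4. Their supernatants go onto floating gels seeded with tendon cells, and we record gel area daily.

Most people would wash the macrophages and collect a day later, but that can discard the early inflammatory cytokines that distinguish the groups.

1. Measure cytokines in 0–24 and 24–48 hour supernatants, because the timing needs confirming in horse cells.
2. If the differences fade, recreate the early concentrations with recombinant equine proteins. Omit the stimulants, which can affect contraction themselves.
3. Confirm, at equal serum, that each mixture plus stimulants acts like its early supernatant. Disagreement suggests missing factors or wrong doses.
4. Compare the stimulant-free mixtures to estimate the secreted factors' effect.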